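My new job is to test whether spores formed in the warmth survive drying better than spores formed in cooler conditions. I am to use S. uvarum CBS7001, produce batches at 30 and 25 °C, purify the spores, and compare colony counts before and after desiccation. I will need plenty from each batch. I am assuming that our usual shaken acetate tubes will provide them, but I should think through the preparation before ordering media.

The warm batch is my weak point. For this strain, 30 °C is near the limit, where liquid acetate can yield almost no spores even though plates work well. I could be left with nothing to dry, and turning down the incubator would remove the very treatment I am studying. Tubes would work at 25 °C, but then my batches would differ in preparation as well as temperature. So I will pregrow in YPD at 25 °C and make both batches on acetate plates, harvesting after ten days.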